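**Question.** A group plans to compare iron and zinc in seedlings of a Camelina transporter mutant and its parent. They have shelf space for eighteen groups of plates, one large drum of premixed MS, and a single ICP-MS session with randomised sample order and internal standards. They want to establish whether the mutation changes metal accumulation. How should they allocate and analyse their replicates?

**Model answer.** Instrument drift is the familiar worry, but randomisation and internal standards cover it.

More importantly, every replicate draws on one preparation. Whatever is unusual about that preparation recurs each time, so replication makes its effect look more convincing. Similarly, a virus strain can appear unfit because of its particular stock, probably through defective particles that titration misses.

The drum is the shared stock here. Commercial MS can contain citrate, absent from the standard formula and present at 50 µM in one product. In Arabidopsis it can lower iron and produce genotype differences in zinc. For Camelina this is only a suspicion, but nine replicates per genotype could precisely measure a gap that exists only on that medium.

The group should instead make MS from individual salts and assign the eighteen places to two genotypes, three citrate levels (0, 50 and 100 µM) and three replicates, matching pH and harvest age. For each metal, they should calculate mutant-to-parent ratios on each medium and test the genotype-by-citrate interaction, reporting any citrate-dependent difference as conditional.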